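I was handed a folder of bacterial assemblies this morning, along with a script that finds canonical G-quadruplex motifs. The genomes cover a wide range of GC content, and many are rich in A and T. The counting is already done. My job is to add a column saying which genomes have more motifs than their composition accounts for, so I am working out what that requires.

Above all, I must keep composition fixed locally when I randomize. I'll cut each contig into 1-kb pieces, shuffle each with dinucleotides preserved, reassemble them in order, and recount both strands, about 1,000 times. Then p is (1 + replicates matching or exceeding the real count)/(1 + replicates).

My reason is that AT-rich genomes often hold their motifs in long G-rich stretches, where chance matches come easily. Mixing whole contigs would dilute those stretches and make ordinary counts look exceptional. I'll show that version too, but the windowed result decides my column.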